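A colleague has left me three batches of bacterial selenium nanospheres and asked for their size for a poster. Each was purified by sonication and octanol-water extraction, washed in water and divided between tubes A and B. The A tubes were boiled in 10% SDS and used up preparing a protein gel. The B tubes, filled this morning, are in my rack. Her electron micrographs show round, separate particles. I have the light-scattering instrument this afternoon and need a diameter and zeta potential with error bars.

First I match the tubes to their history: the batches were divided before SDS was added, so my B tubes hold untreated particles. Routine sizing will answer her question.

I would need a longer plan if I were measuring particles recovered from detergent. Boiling 10% SDS takes away more of the lipid-rich cap than 2% Triton X-100 does, yet Triton can cause the heavier aggregation. SDS-treated particles may keep their diameter or grow progressively as cap disappears, even from the same strain, and the reason is unresolved. With such uneven results between labs, anyone in that position should test composition and aggregation separately on their own material. Boiling tube A cannot have changed tube B, however, so I will carry on as usual.

1. I will mix each B tube gently and dilute an aliquot in filtered water until the count rate is in the instrument's working range.
2. I will load a clean cuvette, check for bubbles and let it equilibrate at 25°C, with water selected as the dispersant.
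3. I will take three readings per batch, recording Z-average diameter and polydispersity. As always, I will look over the correlation curves for signs of dust or settling.
4. I will measure zeta potential in triplicate in the same water, noting pH and conductivity.
5. I will average within each batch, then calculate the mean and standard deviation across batches. That makes n three, since repeated readings are not independent preparations.
6. I will compare the diameter with her micrographs, allowing for light scattering to read somewhat larger because it includes the hydrated coating and favors bigger particles.

The poster can describe these values as the hydrodynamic diameter and zeta potential of freshly purified, naturally capped particles in water. I need no detergent series or cap assays to support that statement.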